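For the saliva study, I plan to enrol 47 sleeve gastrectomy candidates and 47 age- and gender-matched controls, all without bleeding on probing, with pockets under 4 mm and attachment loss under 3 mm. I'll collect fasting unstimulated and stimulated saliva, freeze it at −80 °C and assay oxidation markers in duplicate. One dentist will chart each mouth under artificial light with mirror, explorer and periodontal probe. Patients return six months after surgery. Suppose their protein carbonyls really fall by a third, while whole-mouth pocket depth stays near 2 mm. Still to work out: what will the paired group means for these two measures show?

If this study gave a wrong answer despite tidy duplicates and consistent charting, one place to look would be the dentist's technique drifting over six months, which using a single examiner cannot reveal. Individual probe readings can differ by about a millimetre, but a whole-mouth mean averages many sites, and you then average across up to 47 patients. Random error largely cancels, while systematic drift would plausibly amount to a few tenths of a millimetre. That could produce a small numerical shift, but it is far short of turning a healthy 2 mm mouth into a diseased one. Nor can probing error alter the carbonyl change measured within the same people.

The other place would be a difference between visits that both duplicates share. Baseline saliva may spend six months longer in the freezer, and salivary flow or protein concentration may change after surgery. To erase the fall, such a bias would have to inflate follow-up readings by 50% relative to baseline. Storage at −80 °C without repeated thawing is unlikely to do anything that large, and extra oxidation of the older samples would slightly exaggerate the fall. Expressing carbonyls per milligram of protein, as is usual, deals with dilution. Keep stimulated and unstimulated samples separate, and run each patient's pair together.

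Neither route is likely to overturn the result here. Your paired means should show protein carbonyls at about two-thirds of their preoperative value, while pocket depth stays near 2 mm at both visits, with a mean difference close to zero. You would read that as less salivary protein oxidation after surgery in people whose pocket depths remained healthy. The flat probing result is what you would expect from mouths selected to be periodontally sound, and it doesn't conflict with the biochemical change.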